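How much do you know about your untreated control? Mice given human antibody receptors can have fewer lung bacteria than ordinary mice two weeks into tuberculosis, before any treatment. Nobody knows why, but it may leave less room to show that an antibody protects.

Likewise, a plant protein made in E. coli can emerge already carrying phosphate, probably from bacterial enzymes. Mix it with your own enzyme, detect the phosphate, and you credit the wrong source. Both backgrounds have shifted the baseline.

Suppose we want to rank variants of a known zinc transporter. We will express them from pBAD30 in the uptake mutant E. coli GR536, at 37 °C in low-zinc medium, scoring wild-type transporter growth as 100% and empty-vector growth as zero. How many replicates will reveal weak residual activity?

Our zero also comes from an engineered stock, and whatever that stock does unprompted enters every score. GR536 happens to carry a dormant phage, ϕ80, and empty pBAD30 promotes lysis by it. Disrupting the cloning site reduces the lysis, so even a dead variant can look partly active, however often you repeat it.

Validate the zero first. Grow plasmid-free, empty-vector and inactive-insert cultures, read them every six minutes, and look on a linear plot for dips below OD600 0.25. Test their supernatants for plaques. Then excise the host's resistance cassettes, which also reduces lysis, and adopt the inactive insert as zero. Once it grows like the plasmid-free host, use its scatter to choose your replicate number.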